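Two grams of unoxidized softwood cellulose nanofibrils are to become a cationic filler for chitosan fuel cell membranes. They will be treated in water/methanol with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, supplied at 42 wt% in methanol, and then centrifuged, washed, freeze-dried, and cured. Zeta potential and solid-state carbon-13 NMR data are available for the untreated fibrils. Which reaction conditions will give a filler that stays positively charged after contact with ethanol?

Work backward from the signal. Positive charge comes from ammonium groups, which remain only if their silane remains. The silane first hydrolyzes to silanols, which become fixed by condensing with cellulose or with one another. Because washing precedes curing, the balance is:

Silane available for curing = silane added − silane discarded in the supernatant and washes.

The customary pH 4 deliberately slows condensation. This probably explains why the discarded amount can equal almost the entire dose, however generous. A hotter oven cannot recover it. Fixation must therefore begin in the flask, which calls for faster condensation and enough time. About a day at pH 8 provides both.

1. Stir 66 g of 3 wt% fibril suspension with 266 mL methanol for 30 minutes.
2. In another vessel, add 166 mL silane solution to 666 mL water. Set pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
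3. Combine the liquids, check the pH again, and stir for 24 hours without heat.
4. Centrifuge, wash thoroughly with water, and freeze-dry.
5. Cure at 110–150 °C for one to three hours. Begin gently, since no optimum is known.
6. Wash a sample and an untreated control with ethanol. Only the treated sample should show positive zeta potential and alkyl NMR signals at 12–33 ppm.

The dose in mmol/g is 1000 × solution mass × 0.42 / (496 × dry cellulose mass), or about 60 here. Lower doses are untested, so compare them with this one before economizing.

The same reasoning predicts a cost. Silane that condenses readily also joins to itself, so retention does not prove grafting, and particles around 10 µm should be expected. Look for them by electron microscopy. Agglomerated filler may reduce fuel cell power, so include unfilled and untreated-fibril membranes as controls. Support for this pH choice is limited to one silane and one fibril type, which makes step 6 essential.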